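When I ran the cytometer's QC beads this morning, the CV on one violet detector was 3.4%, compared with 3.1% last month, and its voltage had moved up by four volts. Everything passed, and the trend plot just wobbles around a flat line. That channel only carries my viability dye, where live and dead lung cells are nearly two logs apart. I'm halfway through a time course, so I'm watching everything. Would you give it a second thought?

No, I wouldn't. A CV moving from 3.1% to 3.4% and a four-volt shift are ordinary day-to-day variation, and passing QC with a flat trend says the instrument is stable. With live and dead cells nearly two logs apart, a change that small won't affect your gate.

Keep the same settings routine you've used for the earlier time points, and run the daily beads as usual. I'd only ask the core to look if QC failed, the values climbed steadily over successive runs, or several violet detectors worsened together. Go ahead with today's samples.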